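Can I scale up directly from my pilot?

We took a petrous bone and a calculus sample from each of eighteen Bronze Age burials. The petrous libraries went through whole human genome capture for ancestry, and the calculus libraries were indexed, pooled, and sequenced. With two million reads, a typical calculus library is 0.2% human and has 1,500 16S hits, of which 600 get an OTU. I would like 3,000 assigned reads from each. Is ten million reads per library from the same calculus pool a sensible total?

Yes, that is the right calculation. You need five times your present 600 assigned reads, and five times two million is ten million.

Scaling from a shotgun pilot becomes misleading when the calculus library itself undergoes whole human genome capture before the main run. Its OTU assignment rate can then be roughly halved, although it still looks overwhelmingly microbial and produces just as many 16S hits per million. In your project, only the bone libraries were enriched. The calculus pool never went through that step, and you are resequencing the very pool you measured, so your observed 40% assignment rate is the one to use. There is no reason to pay for double the depth.

Do the calculation for each burial, since the weaker libraries will need more than the typical one. Allow a little extra for pooling variation and for duplicates, which become more common as you go deeper. Then run your existing pipeline, count the assigned reads, and rarefy to a common depth as you normally would.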